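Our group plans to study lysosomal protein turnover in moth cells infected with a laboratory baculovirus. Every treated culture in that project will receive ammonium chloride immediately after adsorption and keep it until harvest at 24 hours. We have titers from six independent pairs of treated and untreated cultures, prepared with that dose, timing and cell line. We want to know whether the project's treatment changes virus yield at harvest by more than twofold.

Unchanged yield under continuous inhibitor can mislead when it is used to claim that no stage needs acidification, because a dose first given during exponential growth may act very differently. Here, the project will use exactly the schedule already measured, and the question concerns yield under that schedule. The ordinary paired comparison answers it, and no further addition times are needed.

For each pair, we will calculate d = log10(treated titer/untreated titer). We will take the mean and standard deviation, s, of the six values and form a 90% confidence interval as mean ± 2.015 × s/√6. Repeat titrations of one culture will be averaged beforehand.

If the whole interval lies between −0.301 and +0.301, yields will be declared equivalent within twofold. If it lies wholly beyond either limit, we will report a change greater than twofold. An interval crossing a limit will be called inconclusive.

The report will give the yield ratio and its interval, together with the dose and exposure period.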